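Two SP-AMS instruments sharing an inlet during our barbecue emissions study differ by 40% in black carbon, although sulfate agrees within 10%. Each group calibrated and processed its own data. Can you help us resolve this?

Start by comparing the BC calibrations and processing, which are the likeliest source. Sulfate comes mainly off the tungsten vaporizer, so its agreement is reassuring about flows and the nitrate calibration but says little about the lasers.

Have one person process the same hour from both instruments with identical carbon ions, C1+ treatment and collection efficiency. Start with C1+ to C4+ for both the data and the calibration. In smoldering biomass smoke, C5+ and larger clusters can inflate BC, probably because the laser chars organics, so if your fuel smoldered, see whether the higher group counted them. Organic interference in C1+ matters in greasy barbecue smoke, so constrain it from C3+. Check for a collection efficiency of 0.6 in one analysis and 1 in the other, which alone would give 40%. Then compare calibration records. Regal Black and other standards give different responses, and mobility selection can bias the calculated mass through the assumed effective density and doubly charged particles.

The next suspect is laser overlap or power. A misaligned or weak laser misses soot while barely affecting sulfate. Check the camera images for a clean, centered mode, scan the particle beam across the laser, and confirm that the signal plateaus with increasing power. Record both instruments' responses before adjusting anything, or you will lose the correction for your existing data.

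The quickest clue is to plot the ratio of the two BC readings against time and organic loading relative to BC. A constant ratio suggests calibration or a scaling factor, while drift or steps suggest the laser. Disagreement that grows in organic-rich smoke points to interference or charring, and disagreement that is worst for bare soot points to overlap.

If both instruments are still available, feed them the same dried, 300 nm Regal Black at four or five concentrations alongside a CPC, ideally selecting by mass with a CPMA or APM. Then recheck on smoke. Otherwise, tie both to a collocated SP2 or filter EC. Prefer EC if you suspect charring, since the SP2's laser can char organics too. Without a reference, report their mean and carry the remaining difference in your uncertainty.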